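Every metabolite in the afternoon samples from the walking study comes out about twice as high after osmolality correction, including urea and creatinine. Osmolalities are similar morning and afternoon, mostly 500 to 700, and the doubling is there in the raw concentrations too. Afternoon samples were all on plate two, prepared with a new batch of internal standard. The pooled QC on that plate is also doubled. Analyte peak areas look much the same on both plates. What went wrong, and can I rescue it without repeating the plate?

The new internal standard is almost certainly giving about half the signal it should, most likely because it was made up at half strength. Concentrations come from the ratio of analyte to internal standard, so halving the denominator doubles everything. The doubled QC and unchanged analyte areas both fit, and you can very probably rescue the plate.

To confirm it, compare the internal standard peak areas in the pooled QCs on the two plates. If they are all halved, look for a dilution error or a different stock concentration in the preparation record. The other possibility is that the solution was right but half the volume was added. Dilute the old and new batches identically and inject each three times. A ratio near 0.5 implicates the solution, while equal responses point to the pipette or dispensing step. If the plate areas aren't halved after all, check the internal standard concentration and dilution factor entered in the processing method.

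If plate two had its own calibrators made with the new batch, reprocess against those, since the error then cancels. The doubling suggests that it was quantified against a curve made with the old batch. In that case, enter the true internal standard concentration, or multiply each result by that metabolite's median QC value on plate one divided by its median on plate two. Ideally you'd have at least three QCs per plate, all from the same pool. Don't derive the factor from the study samples, because that would erase real afternoon differences.

Check the correction on something that wasn't used to calculate it, such as an independent control or six to eight samples from both plates prepared again together. Agreement within about 15% is reasonable. You would only need to repeat the plate if that fails or the internal standard areas are erratic between wells.

Keep the original values and report the correction. Because time of day and plate coincide, treat small afternoon effects cautiously, and next time put each person's samples on the same plate.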